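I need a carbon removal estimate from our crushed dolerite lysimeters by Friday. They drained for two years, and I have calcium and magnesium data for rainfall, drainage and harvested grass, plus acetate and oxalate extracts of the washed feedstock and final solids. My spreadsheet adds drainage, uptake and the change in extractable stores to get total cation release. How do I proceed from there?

First take the change in stores out of that sum. Even washed feedstock can be more extractable than weathered rock, probably because leaching removes surfaces damaged by crushing. The term can therefore go negative and cancel dissolution that really happened.

Use drainage export − inputs + grass uptake as minimum release, and start your carbon accounting there, remembering that release alone does not establish carbon removal. List initial and final extractable pools separately, without calling them secondary storage. Assess any treatment against replicate control lysimeters drained for the same two years.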